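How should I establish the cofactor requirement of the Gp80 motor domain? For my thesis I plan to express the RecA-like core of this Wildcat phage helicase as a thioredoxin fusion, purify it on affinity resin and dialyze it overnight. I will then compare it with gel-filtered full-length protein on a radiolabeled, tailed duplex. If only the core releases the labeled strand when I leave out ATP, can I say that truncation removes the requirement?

Dialyze the core further and repeat the assay before you say that. In vitro, this fusion unwinds DNA without added ATP after affinity purification and overnight dialysis, yet needs ATP after more dialysis. The early activity can be about as fast as ATP-driven unwinding by the full-length protein, and adding ATP can even slow it, so the first gel is very persuasive.

The likeliest explanation is nucleotide that accompanies the protein through purification. It might be ATP serving as fuel, or ADP or short nucleic acid holding the protein in a state that melts DNA passively. You would proceed the same way in each case.

1. Check that the product is an intact released strand. Shortened DNA points to a nuclease, which could be a contaminant or the protein itself.
2. Measure A260/A280 against a dialysis buffer blank. Expect about 1.
3. Dialyze again in the cold against fresh buffer. There is no established duration, so follow the ratio toward about 0.6. It is a rough guide that neither identifies what was there nor shows that all of it has gone.
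4. Run a 12% SDS-PAGE gel to confirm that you still have the protein.
5. Assay matched reactions with and without 4 mM ATP. The reaction with ATP matters because damaged protein would also lose its activity without ATP.

If you have an identically purified Walker A mutant and it is just as active without ATP, look first for a contaminant or passive strand binding, since fueled unwinding should need an intact ATP site.

Your full-length comparison cannot isolate the effect of truncation, because purification or the tag could also account for the difference. If the redialyzed core unwinds only with ATP, use that material for the thesis and state that unwinding required ATP after extended dialysis.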